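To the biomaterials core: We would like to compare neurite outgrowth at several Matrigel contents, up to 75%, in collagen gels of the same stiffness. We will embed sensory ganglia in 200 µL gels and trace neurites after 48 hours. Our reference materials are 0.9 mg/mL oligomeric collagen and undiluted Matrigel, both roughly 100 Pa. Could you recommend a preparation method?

Reply: Your references match at their present concentrations, which a mixture of the two would not preserve. Polymer networks rely on connections that disappear quickly as material is removed, so a pair of diluted networks may bear less load than either original.

In your case, straight volume blending would take collagen to 0.68, 0.45 and 0.23 mg/mL at 25, 50 and 75% Matrigel. At the upper two levels, growth cones would encounter fewer, shorter fibrils and a more yielding gel, and their response could pass for an effect of basement membrane proteins.

We would expect the first of those blends to retain its stiffness and the other two to fall below both references. Loss of collagen concentration and connectivity is the probable explanation, and the exact range may vary with the source. Please send us a stronger collagen stock, around 6 mg/mL, and a single lot of Matrigel. We will keep final collagen at 0.9 mg/mL, set three samples per blend on the rheometer for 30 minutes at 37 °C, and read them at 1 Hz and 1% strain. Stiffening is possible with this design, so wait for those values before scheduling dissections.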